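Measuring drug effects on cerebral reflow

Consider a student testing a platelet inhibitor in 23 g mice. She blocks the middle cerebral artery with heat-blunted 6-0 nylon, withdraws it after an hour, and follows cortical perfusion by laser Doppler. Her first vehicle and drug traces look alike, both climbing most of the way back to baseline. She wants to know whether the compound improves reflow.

Bare nylon obstructs the artery mainly mechanically, so roughly four-fifths of baseline flow can return unaided. Even an effective inhibitor may then look inactive. Coating the filament with platelet-activating collagen can hold recovery near one-third, leaving a deficit to treat.

Cut 20 mm filaments, then blunt, mark and disinfect them. Dip the insertion ends repeatedly in 1 mg/ml fibrillar collagen sold for aggregometry, and air-dry, aiming for about 5 µg each. No dip count is established, so calibrate on a microbalance: twenty filaments should gain about 100 µg. Recheck tip diameter, keep them dry, and avoid heparin.

The evidence is preliminary and cerebral thrombi have not been shown directly, so first compare coated and diameter-matched bare filaments in vehicle-treated mice. Calculate flow as 100 × signal / preocclusion baseline, require a fall below 20%, withdraw at 60 minutes, and record for another hour. Once coating leaves a sustained deficit, retest the drug. Exclude failed occlusions and perforations, but never poor reflow alone. Check any benefit against swelling-corrected infarct volume and neurological scores at 48 hours.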